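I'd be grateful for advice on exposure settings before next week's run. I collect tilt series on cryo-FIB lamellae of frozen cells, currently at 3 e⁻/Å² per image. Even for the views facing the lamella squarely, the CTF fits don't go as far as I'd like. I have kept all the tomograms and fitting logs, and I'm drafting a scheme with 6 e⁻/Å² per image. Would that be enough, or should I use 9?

Neither is likely to extend those fits much. Across that range, expect a rising score and a nearly unchanged fitted resolution. The better predictor is how thick the lamella is where you image. Different depths have different defocus, which may erase the outer Thon rings at any exposure.

Spend this week on the data you already have. For each square-on view, write down the score and the fitted resolution as two separate quantities. Measure the slab in the corresponding tomogram, then plot resolution against thickness. Wherever the trend crosses the resolution you want, take that thickness as your goal for milling and site selection. If you plan to average, start at no more than about 180 nm, treating this as a rule of thumb.

Stay near 3 e⁻/Å², which suits 3° steps over ±60°. Afterwards, see whether you achieved thinner slabs and longer fits, as the evidence for thickness is correlational and narrow. Should you still want to test 6 e⁻/Å², compare sites of the same thickness.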